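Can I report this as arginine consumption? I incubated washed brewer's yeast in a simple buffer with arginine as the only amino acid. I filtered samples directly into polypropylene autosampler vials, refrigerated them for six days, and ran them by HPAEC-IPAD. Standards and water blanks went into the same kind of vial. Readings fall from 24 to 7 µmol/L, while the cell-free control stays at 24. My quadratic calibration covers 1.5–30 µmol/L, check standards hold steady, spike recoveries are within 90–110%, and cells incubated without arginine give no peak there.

Yes, the ordinary reading is right.

Stored micromolar samples on this instrument deserve a second look when they have been sitting in unwashed glass. Arginine elutes very early, together with something that glass appears to release. That extra signal builds up in the refrigerator, so samples read high against fresh standards, and the most dilute ones suffer most.

Your filtrates went directly into polypropylene, as did your standards and blanks, so that source is absent. Polypropylene can give a slight negative signal at arginine's position, but it is stable and would show in the blanks you already ran.

Your other checks cover the usual concerns. The readings lie within the calibration, the electrode response held, recovery is acceptable, and the cells alone contribute no peak. The steady cell-free control shows that the decline depends on the yeast.

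Read the concentrations from your curve, apply any dilution factor, and subtract the final value from the initial one. You can report that the cells removed about 17 µmol/L, with uncertainty from your replicates. No storage correction or repeat run is needed.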